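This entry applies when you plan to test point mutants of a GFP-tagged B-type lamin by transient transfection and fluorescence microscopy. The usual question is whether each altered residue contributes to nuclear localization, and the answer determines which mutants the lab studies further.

1. Prepare wild type and every mutant with working and disabled CaaX farnesylation motifs. An intact motif hides much of one fly lamin mutant's localization defect in human cells.
2. Use one cell line, so host differences cannot confuse the comparison.
3. Score cytoplasmic signal as well as the rim, because a defective mutant can still form a rim.
4. Compare each mutant with its matching wild type at similar expression, since disabling CaaX itself weakens rim targeting.
5. Record no detected effect only when both comparisons match. Keep every other mutant for study.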